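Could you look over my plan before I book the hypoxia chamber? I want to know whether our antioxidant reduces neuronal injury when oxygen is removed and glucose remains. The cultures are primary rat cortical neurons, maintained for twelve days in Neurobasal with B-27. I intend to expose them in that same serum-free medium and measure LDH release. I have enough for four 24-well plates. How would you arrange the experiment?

Your medium is suitable. Serum-free exposure is a concern with proliferating neuroblastoma cells, where withdrawing serum can prevent most hypoxic injury, apparently by reducing the ATP spent on protein synthesis. Even that comes from one line, and results in other cells are mixed. You have primary neurons staying in their normal supplemented medium. They undergo no serum withdrawal and can be injured as they are, so proceed in the usual way.

1. Use two plates to check your cultures' response, one hypoxic and one normoxic. Sample separate wells over time without reoxygenating the rest, and find an exposure that causes partial damage.
2. On the remaining pair, distribute vehicle and several antioxidant concentrations across the wells. Use deoxygenated medium for hypoxia, and handle both plates equally gently.
3. Include cell-free blanks and Triton-lysed maximum wells for each condition.
4. Express LDH release as 100 × (sample − blank)/(maximum − blank), and check that the antioxidant does not interfere with the assay.

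Lower release than in hypoxic vehicle wells supports protection. Confirm it in independent neuron preparations.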